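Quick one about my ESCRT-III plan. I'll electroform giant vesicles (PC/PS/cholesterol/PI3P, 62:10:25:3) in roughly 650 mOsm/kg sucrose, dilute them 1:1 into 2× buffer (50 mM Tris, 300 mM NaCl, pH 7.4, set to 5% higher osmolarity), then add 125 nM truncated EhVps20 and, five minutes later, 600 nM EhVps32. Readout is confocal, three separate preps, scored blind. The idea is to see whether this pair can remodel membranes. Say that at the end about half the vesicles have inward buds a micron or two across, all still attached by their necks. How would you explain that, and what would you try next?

The first thing to weigh is whether the solutions could make those buds alone. After 1:1 mixing, your 5% mismatch becomes about 2.5%, freeing roughly 1.7% of the membrane area. On a vesicle 20 µm across, that is enough for a few buds of your size. But spare area only permits budding, and something must still favour inward curvature. Having salt only outside could contribute, though with just 13% charged lipid and such mild deflation, I'd expect mostly floppy vesicles with occasional tubes or buds. Similar micron-sized buds on half the population would be a lot to get that way. Keep the chamber covered so that evaporation doesn't add deflation.

The likeliest explanation is that the pair remodels the membrane but cannot efficiently cut it. Truncated EhVps20 binds the anionic surface and nucleates EhVps32 polymers, which drive invagination and stabilise the necks. Persistent attachment makes sense because the later ESCRT-III components and Vps4 are missing.

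Next I'd add EhVps24 to the budded vesicles, then EhVps2 and Vps4 with ATP if needed. Alongside, score volume-matched additions of protein storage buffer and each protein alone to establish the background and the need for both. Follow individual vesicles to see whether buds appear after EhVps32, ideally with some of it labelled. To test scission, include a membrane-impermeant dye outside during budding and wash it out afterwards. Released vesicles should keep the dye and diffuse freely inside, whereas buds with open necks should lose it.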